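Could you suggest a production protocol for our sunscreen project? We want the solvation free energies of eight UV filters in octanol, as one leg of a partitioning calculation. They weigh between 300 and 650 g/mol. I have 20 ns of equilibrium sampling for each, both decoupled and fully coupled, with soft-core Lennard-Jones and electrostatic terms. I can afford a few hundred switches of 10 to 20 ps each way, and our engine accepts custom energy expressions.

Your main expense will be making room for these molecules. Linear coupling advances whether or not the octanol has moved, so solvent tends to stay inside the solute and get forced out late and irreversibly. I would use enveloping distribution sampling with a negative s and a moving offset, which makes the coupling respond to that delay.

1. Leave both soft-core terms on. Call the decoupled state A and the coupled state B.
2. Extract the mean μ and standard deviation σ of ΔU = U_B − U_A from each trajectory. Use exactly the energy definitions your switches will use, and make sure singular overlaps do not dominate.
3. Define the offset as E(λ) = (1−λ)μ_A + λμ_B.
4. For each filter, calculate s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10.
5. Enter U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))], where β = 1/kT.
6. Drive λ at constant speed in each direction, including the change of E in the work.
7. Combine the work values with the Bennett acceptance ratio. Add E(1) to the A-to-B result, since your path finishes at U_B − E(1).

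Take most care over steps 3 and 4. When octanol lingers, ΔU stays above E, and negative s responds by strengthening the coupled state's forces, so the cavity forms earlier. The familiar positive s with a fixed offset favors whichever state is already lower in energy and can create barriers.

The molecular evidence covers only hydration with one force field, and octanol relaxes more slowly than water, so pilot your largest filter first. Compare (⟨W_forward⟩ + ⟨W_backward⟩)/2 for linear coupling and several α values. Near zero you recover the linear path, while very negative values squeeze the intermediate distributions too much. Plots of ΔU and nearest solute–solvent distance against λ should show the two directions drawing together. If forward and negated backward work still barely overlap, use longer switches.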